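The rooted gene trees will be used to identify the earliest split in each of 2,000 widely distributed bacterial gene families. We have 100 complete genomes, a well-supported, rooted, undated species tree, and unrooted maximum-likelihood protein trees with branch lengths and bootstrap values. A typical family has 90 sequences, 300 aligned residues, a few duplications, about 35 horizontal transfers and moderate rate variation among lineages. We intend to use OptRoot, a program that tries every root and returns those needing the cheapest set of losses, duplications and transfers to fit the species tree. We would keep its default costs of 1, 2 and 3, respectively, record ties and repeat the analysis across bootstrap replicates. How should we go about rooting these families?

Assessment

Moving the root of a gene tree changes the direction of ancestry only along the path between the old and new positions. Most of the reconciliation stays the same, so OptRoot's choice rests on a few deep events. I need to know whether those events are informative in these families.

A tree of 90 sequences has about 180 branches, so 35 transfers means roughly one for every five branches. The gene tree therefore departs substantially from the species tree used to judge it. A transfer costs only as much as three losses, and an undated species tree places few limits on donors and recipients. A wrong root can then be accommodated by reversing or reassigning a transfer at little or no cost, and may even save losses. Recording ties exposes equal scores, but misses cases where a wrong root wins narrowly.

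Reconstruction error adds to this. With 300 residues, some short, deep branches will be wrong, and reconciliation will read them as further transfers just where the root is decided. Bootstrapping shows that sampling noise, but real transfers persist across replicates, so a misleading root can recur consistently. Changing the default costs seems unlikely to help much, because it reweights the same ambiguous histories.

Branch lengths offer information that OptRoot ignores. A transferred gene continues accumulating substitutions, so present-day sequences remain roughly equidistant from their common ancestor whichever genomes carried them. Unequal rates could spoil that, particularly for midpoint rooting, which relies on the two most distant tips. Minimal ancestor deviation rooting averages over all pairs, however, and should tolerate the moderate variation described.

I would root these families by minimal ancestor deviation instead of OptRoot. I am fairly confident that this much transfer puts reconciliation at greater risk of choosing the wrong earliest split, though neither method will get every family right. I would repeat the rooting across bootstrap trees with branch lengths, and report families as unresolved when competing roots score almost equally.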